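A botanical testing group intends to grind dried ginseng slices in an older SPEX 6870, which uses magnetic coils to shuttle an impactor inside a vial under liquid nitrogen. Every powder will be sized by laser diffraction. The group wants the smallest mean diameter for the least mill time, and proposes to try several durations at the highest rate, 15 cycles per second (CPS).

Measured size results from both impact rate and duration, and each rate has a floor that further time cannot lower. Faster need not mean a lower floor: in the related 6875D, ginseng stays about twice as coarse at 15 CPS as at 10. Since this mill's optimum is unestablished, hold duration constant and vary rate first. Give matched loads four 3-minute cycles at 8, 10, 12 and 15 CPS, duplicated in random order. Choose the smallest surface-weighted mean, retaining 15 unless the gain exceeds the difference between duplicates. Then find the shortest duration that reaches that rate's floor.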